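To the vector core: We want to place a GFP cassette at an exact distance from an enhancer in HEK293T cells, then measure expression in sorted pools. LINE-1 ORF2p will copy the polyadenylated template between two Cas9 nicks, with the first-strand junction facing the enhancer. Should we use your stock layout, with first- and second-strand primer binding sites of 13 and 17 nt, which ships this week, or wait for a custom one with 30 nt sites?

Thanks for the details. Your spacing depends on synthesis starting precisely where the primer was meant to anneal. Enzymes that have a binding preference of their own, and that put up with mismatches, don't always respect that choice.

ORF2p is partial to poly(A), and it appears to start some first strands on the tail despite a perfect match nearby. This can add tens of bases on your enhancer side, where deletions also occur. The cassette still expresses, so you would sort a mixture of spacings and attribute its output to one.

Please wait for the custom template. Site length affects accuracy in this system: the stock layout may give only 50% clean reads at the first-strand junction, against more than 95% at the other. At 30 nt, expect nearer 80% with comparable yield. We wouldn't go to 50 nt, where yield drops. Few loci have been examined, so sequence both junctions of your pools, allowing for insertions of tens of bases and deletions of 40–80 bp.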